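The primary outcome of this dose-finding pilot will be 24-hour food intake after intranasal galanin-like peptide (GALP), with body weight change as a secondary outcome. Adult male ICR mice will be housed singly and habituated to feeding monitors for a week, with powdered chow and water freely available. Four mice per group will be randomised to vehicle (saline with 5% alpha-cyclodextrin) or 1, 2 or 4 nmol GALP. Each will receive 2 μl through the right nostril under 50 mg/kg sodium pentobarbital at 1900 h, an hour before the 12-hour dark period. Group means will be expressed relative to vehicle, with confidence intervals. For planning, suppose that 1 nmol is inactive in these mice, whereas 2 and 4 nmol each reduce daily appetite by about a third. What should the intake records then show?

Let's draw the timeline. We anaesthetise at 1900 h, and this pentobarbital dose keeps mice asleep for roughly an hour, perhaps with grogginess after lights-out. That could disturb their first meals. However, our vehicle mice receive the same anaesthetic, cyclodextrin and nasal handling, and everyone has most of the night to eat.

Does that error really cancel? A proportional reduction cancels in our ratio, while a fixed loss cancels imperfectly. Suppose, roughly, that controls would eat 4.5 g and responders 3 g. If both lose 0.5 g, our ratio moves only from 0.67 to 0.63. To erase the difference, anaesthesia would have to restrict feeding so severely that appetite no longer set intake, or interact with GALP for many hours. Neither is likely with recovery so early in the night.

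We should therefore see intake near 100% of vehicle at 1 nmol and about 67% at both 2 and 4 nmol, with most of the gap developing in darkness. Vehicle intake may dip slightly below its habituation baseline, and the two active groups will probably gain less weight or lose a little.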